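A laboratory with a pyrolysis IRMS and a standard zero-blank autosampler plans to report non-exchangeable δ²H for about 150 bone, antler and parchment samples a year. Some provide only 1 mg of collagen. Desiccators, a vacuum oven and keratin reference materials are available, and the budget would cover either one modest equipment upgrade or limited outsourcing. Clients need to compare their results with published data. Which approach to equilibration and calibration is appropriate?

I would use room-temperature comparative equilibration and spend the budget on having collagen working standards calibrated externally. Keratin exchanges differently from collagen, so using it alone can bias results.

1. Prepare two homogeneous collagens spanning your range, ideally 100‰ apart, plus a third as a check. Seal and inland herbivore bone are good candidates.
2. Have their non-exchangeable values assigned on the VSMOW-SLAP scale by two-water equilibration, with drying and analysis free of air exposure.
3. Weigh 0.3 mg portions into silver, so 1 mg allows duplicates and a spare. Equilibrate samples and standards together, loosely folded, for at least 96 hours.
4. Vacuum dry everything together at about 60°C overnight, load quickly and purge with helium. Repeat standards every ten samples, aiming for a check within 3‰.
5. Use chromium packing if possible, since glassy carbon loses some protein hydrogen as HCN.

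Run your keratins as additional checks, and report the reactor type, drying conditions and assigned standard values. Some keratin values have been revised by tens of per mil, so check which scale each publication used before comparing.

Check also how each equilibrated its samples and whether it measured or assumed the exchangeable fraction. Bone collagen can show a much smaller fraction online than the roughly 20% familiar from offline methods, so a borrowed figure can bias δ²H. Labs differ on this, so run a shared collagen before pooling data.

A heated vacuum equilibration autosampler is the better purchase if you expect varied materials or need to calibrate standards yourselves. Until your collagens are calibrated, label results as provisional and keratin-normalised, and include the collagens in every run so you can recalculate later.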